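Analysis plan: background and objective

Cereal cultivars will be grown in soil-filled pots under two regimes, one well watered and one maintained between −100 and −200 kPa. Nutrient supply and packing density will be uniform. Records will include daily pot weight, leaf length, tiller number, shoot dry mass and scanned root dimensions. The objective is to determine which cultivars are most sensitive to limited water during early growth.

Measure soil strength and test its effect separately before attributing any ranking to water. Moderate drying can bring even loose loamy sand to about 1 MPa, while 0.75 MPa stunts wheat without any water deficit.

We will calibrate penetrometer resistance (2 mm, 30° cone) and matric potential against water content, so that weights track both.

The principal comparison will use the same cultivars in sand columns standing in nutrient solution, with a water table 30 cm deep. A 14 cm disc will carry 17 kg or a foam dummy, giving roughly 0.75 or 0.2 MPa. We will compare stressed-to-control ratios and rankings across systems, because absolute growth can differ greatly. Agreement in leaf length will support impedance.

Two further findings will count as support. One is thicker roots in dry pots at equal nitrate. The other is little improvement on adding watering treatment to T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density, although size itself responds to treatment.

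This approach rests on limited, indirect evidence from young wheat, so conclusions will not extend to yield.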